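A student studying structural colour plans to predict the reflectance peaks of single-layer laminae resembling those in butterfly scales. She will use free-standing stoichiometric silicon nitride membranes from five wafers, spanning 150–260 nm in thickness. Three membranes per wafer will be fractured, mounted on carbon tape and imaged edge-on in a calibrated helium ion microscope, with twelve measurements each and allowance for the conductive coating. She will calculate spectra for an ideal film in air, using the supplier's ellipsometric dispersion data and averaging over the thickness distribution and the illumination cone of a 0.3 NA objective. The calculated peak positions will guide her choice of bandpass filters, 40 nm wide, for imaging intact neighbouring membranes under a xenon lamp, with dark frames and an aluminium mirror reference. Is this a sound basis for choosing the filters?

An ideal thin-film calculation assumes a uniform layer with smooth, parallel faces and a known refractive index. Real scale laminae only approximate that, whereas stoichiometric silicon nitride membranes fit it well. They are dense, nearly transparent in the visible and held flat by tensile stress, and being free-standing, they really do have air on both sides. Their index of about 2.0 is well above that of chitin, so equal thicknesses will give different colours, but she is using the nitride's own dispersion data.

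The thickness measurement is the likeliest source of error. Nitride charges under an ion beam, but the coating handles that and she allows for its thickness. Helium ions can swell or erode thin films, although this generally takes doses above those needed for ordinary imaging. Brittle fracture should leave a clean edge without the smearing or shrinkage of a soft biological section. Fragments may tilt on the tape, but ten degrees changes the apparent thickness by only about 1.5 per cent. Releasing the tension changes thickness far less, and neighbouring membranes on one wafer should match closely.

These errors need comparing with the filter width. The main visible maximum lies near four-thirds of the index times the thickness, moving from roughly 410 nm to 690 nm across her range, with another violet peak appearing for the thickest films. A 5 nm thickness error would shift the main peak by roughly 13 nm, within the filter's 20 nm half-width, and single-film peaks are considerably broader than that. The illumination cone shifts them by around one per cent at most and is already modelled. The lamp's spectral shape divides out against the mirror, whose reflectance varies too gently across the visible to displace the peaks appreciably.

I am confident that this is a sound basis for choosing the filters. The risk of missing a peak is low, and she should go ahead as planned.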